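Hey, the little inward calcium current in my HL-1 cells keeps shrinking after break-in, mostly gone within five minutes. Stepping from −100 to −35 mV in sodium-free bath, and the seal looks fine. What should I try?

Try a 500 ms prepulse to −130 mV once the current has faded. If it comes back, inactivation has probably drifted negative after break-in. Sodium channels commonly do this, and they can pass calcium in sodium-free bath.

I'd work through the causes in this order:

1. If the prepulse rescues it, keep it in the protocol, leave 10 seconds between sweeps, and measure at a fixed time after break-in.
2. If it doesn't, suspect rundown, especially if L-type current at +10 mV fades too. Use an internal with fresh 5 mM Mg-ATP, 0.3 mM Tris-GTP and 10 mM EGTA, kept on ice.
3. If the fading follows the bath change, you may be watching leftover sodium wash away. Perfuse for ten minutes before patching.
4. If the capacitance transient is broadening, the patch is resealing, which can happen with a perfect seal. Try gentle suction or a 2 to 3 MΩ pipette.
5. Pipette cesium, potassium or sodium can flow out through sodium channels and cancel calcium entry at −35 mV, though that may not explain the fading. Look for a fast outward transient at −20 mV, and try replacing them with impermeant NMDG.

If it still fades, switch to perforated patch with about 200 µg/mL amphotericin B. This needs internal cesium or potassium, so cancellation remains possible.

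Once it's stable, test 30 µM TTX and 1 µM TTA-A2 separately, because HL-1 cells also have T-type current at this voltage. Run a vehicle control over the same period, since a fading current makes any drug look like a blocker.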